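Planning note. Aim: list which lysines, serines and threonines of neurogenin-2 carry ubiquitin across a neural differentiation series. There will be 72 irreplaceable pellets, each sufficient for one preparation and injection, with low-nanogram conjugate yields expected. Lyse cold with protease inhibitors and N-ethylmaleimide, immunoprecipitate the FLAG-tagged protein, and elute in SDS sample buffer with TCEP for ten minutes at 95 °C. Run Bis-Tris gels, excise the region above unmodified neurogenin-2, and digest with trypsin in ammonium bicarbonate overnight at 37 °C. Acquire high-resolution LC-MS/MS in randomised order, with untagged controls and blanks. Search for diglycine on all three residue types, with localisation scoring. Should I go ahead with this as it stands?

The inventory depends on three kinds of linkage surviving to the spectrometer. Ubiquitin joins lysine through an isopeptide bond, which tolerates every step listed, but joins serine and threonine through much less stable esters. Cold lysis with N-ethylmaleimide limits enzymatic removal, while untagged controls, blanks and randomisation cover background, carryover and drift. None of these reveals chemical loss of an ester.

Consider elution first. TCEP does not reduce oxygen esters, so the concern is heat. Ten minutes at 95 °C may be tolerable in mildly acidic sample buffer, but is less safe in the alkaline buffer often paired with Bis-Tris gels. The gel run itself is short and near neutral, and should cost little.

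Digestion lasts about a hundred times longer than elution. At pH 8 and 37 °C, hydroxide is roughly 2.5 micromolar. Taking a rough guess of 1 to 10 per molar per second for hydrolysis of a glycyl ester gives a half-life of about 8 to 80 hours. Bicarbonate drifting to pH 8.5 would shorten that threefold. Trypsin also exposes the free amine of the diglycine remnant, which can attack its own ester and leave as a diketopiperazine. An overnight digest could therefore remove anything from a modest fraction to nearly all of the signal.

A few nanograms of conjugate is only about 100 femtomoles, before division among sites and losses in gel extraction, so there is little margin. Cleavage restores an ordinary serine or threonine, and the result could be a convincing, lysine-dominated list with no material left to challenge it.

The risk of selectively missing serine and threonine sites is too large to commit the pellets as planned. Move to cooler elution and a short digest near neutral pH, and first confirm on expendable material that low-nanogram serine- and threonine-linked ubiquitin standards survive the whole workflow alongside a lysine-linked reference.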